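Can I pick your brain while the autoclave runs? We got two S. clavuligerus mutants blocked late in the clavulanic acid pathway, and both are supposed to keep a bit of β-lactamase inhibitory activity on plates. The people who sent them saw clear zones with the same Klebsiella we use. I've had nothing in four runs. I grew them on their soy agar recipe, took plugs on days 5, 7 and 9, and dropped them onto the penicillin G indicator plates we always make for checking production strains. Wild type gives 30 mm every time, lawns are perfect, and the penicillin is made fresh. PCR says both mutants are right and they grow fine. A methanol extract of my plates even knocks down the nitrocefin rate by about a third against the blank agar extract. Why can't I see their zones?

My best bet is that your indicator plates contain too little penicillin for such weak activity. The usual 6 µg/mL suits strong clavulanic acid producers but can miss weaker activity that shows at 60 µg/mL. A zone appears only when enough β-lactamase is inhibited for the remaining penicillin to stop growth. Wild type manages that even with penicillin far below the Klebsiella's MIC, whereas a weak inhibitor probably leaves enough enzyme working to clear a low dose. Your 30 mm control and four repeats therefore say little about sensitivity, and partial nitrocefin inhibition fits that picture.

Ask the senders for their indicator recipe, especially the penicillin concentration. Meanwhile, pour matched plates at 0, 6 and 60 µg/mL, using 0, 10 and 100 µL of a 60 mg/mL stock per 100 mL of agar. Put both mutants, wild type, blank agar and a clavulanate dilution series on each, keeping wild type well away from the rest. Treat 60 as a starting point. If the lawn thins or the mutants stay blank, titrate and use the highest level that still gives an even lawn. Mutant zones that appear as penicillin rises, and are absent without it, settle the question.

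If that isn't enough, I'd consider these, in order:

- Your agar may be deeper or your lawn heavier than theirs. Try 3 mm agar, tenfold less inoculum and wider plugs, with two hours at 4 °C for diffusion before incubation.
- The mutants may make less in your hands, or the product may decay early. Add days 3 and 4, assay plugs immediately, and ask for some of their soy flour, since brands differ. Suspect this if dilute clavulanate shows up well but the mutants stay blank.
- The nitrocefin effect may come from something else, since S. clavuligerus makes other β-lactams that can compete for the enzyme. An early-blocked clavulanic acid mutant would be a better blank than plain agar.

As a fallback, concentrate your methanol extract about tenfold without heating, dry it onto discs and test it on the more sensitive plates beside equally concentrated blank extract. Swapping plates with the senders would then show whether the difference lies in production or detection.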